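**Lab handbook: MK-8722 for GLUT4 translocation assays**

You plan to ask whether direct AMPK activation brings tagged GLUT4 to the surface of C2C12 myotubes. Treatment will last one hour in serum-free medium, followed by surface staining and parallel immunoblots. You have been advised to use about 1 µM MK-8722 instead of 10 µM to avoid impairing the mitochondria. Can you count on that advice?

Yes, as far as respiration goes. Under these conditions, 10 µM reduces respiration and mitochondrial ATP production, and 1 µM does not. Whether 1 µM signals strongly enough in your cultures is the part you must establish.

1. Rule out 10 µM as the working dose, even if the wells look full. The impairment comes without apparent cell loss.
2. Treat pilot wells with vehicle or 0.1, 0.3, 1, 2.5 and 10 µM. Use the assay's medium and timing, and equalise DMSO, so that only the dose varies.
3. Blot for phospho-ACC and AMPK phospho-Thr172, including phenformin to show what energy stress looks like. Rising phospho-Thr172 warns of stress without proving it, because such activators can also protect the site from phosphatases.
4. If phospho-ACC flattens out before phospho-Thr172 rises, choose the first plateau dose, since more drug adds no ACC signal.
5. If they rise in step, measure oxygen consumption or AMP/ATP at the required dose. Reduce it or change compounds if you find stress. Otherwise accept it provisionally, as active AMPK may mask mild stress.
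6. Stain for GLUT4 at the lowest dose that gives strong phospho-ACC without signs of stress.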